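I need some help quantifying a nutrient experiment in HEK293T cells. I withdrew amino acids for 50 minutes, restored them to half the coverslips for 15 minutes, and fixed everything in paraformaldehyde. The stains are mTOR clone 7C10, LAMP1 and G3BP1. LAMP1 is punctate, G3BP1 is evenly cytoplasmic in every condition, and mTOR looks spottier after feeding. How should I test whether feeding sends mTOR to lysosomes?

Use the images you have. A second mTOR antibody on parallel coverslips becomes necessary when you also need to map stress granules, because 7C10 can miss mTOR there. Your G3BP1 stays diffuse, so there is no sign of a granule compartment to overlook, and 7C10 suits your lysosomal question.

Make a LAMP1 mask for each cell. After background subtraction, divide the mean 7C10 signal inside it by the mean in adjacent cytoplasm. Compare starved and refed cells across independent repeats. A consistent rise supports recruitment to lysosomes.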